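Certain positively charged dyes are used to make hydrogen under light, which they do only when clumped together. Concentrated ascorbate, supplied to donate electrons, ought to encourage clumping as salts often do. Instead it can dissolve the dye, probably by displacing the ions that bind the clumps. An abundant helper can have chemistry beyond its assigned job.

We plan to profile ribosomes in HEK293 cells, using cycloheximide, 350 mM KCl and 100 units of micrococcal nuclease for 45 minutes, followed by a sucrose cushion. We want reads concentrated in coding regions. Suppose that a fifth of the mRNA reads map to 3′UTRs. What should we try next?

Here too, one plentiful ingredient surrounds a reaction, where even weak effects can add up. KCl corresponds to ascorbate, and digestion to clumping. Adding more salt to strip off non-translating material is tempting, but 3′UTR footprints tolerate 350 mM and are readily lost to digestion. High salt can actually raise their share, probably by slowing the nuclease. The dye is rescued with an extra salt, whereas here you should adjust the digestion, salt included. Findings differ between laboratories, so run a pilot.

1. Split one lysate between 100 and 350 mM KCl.
2. At each, compare the present digestion with 600 units for 2.5 hours.
3. Divide 3′UTR reads by all mRNA reads. Lower salt and heavier digestion should each reduce the share.
4. Adopt a condition that reduces it while leaving monosomes intact on a gradient.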